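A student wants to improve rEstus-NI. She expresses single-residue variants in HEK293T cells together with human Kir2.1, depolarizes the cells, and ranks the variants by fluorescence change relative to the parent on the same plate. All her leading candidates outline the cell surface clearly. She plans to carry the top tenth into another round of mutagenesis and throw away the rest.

**1. Does a high score identify an intrinsically better sensor?**

It may not. Kir2.1 reduces the indicator's amplitude and makes its midpoint more positive, even at clamped voltages and with a nonconducting pore. Otherwise similar variants can lose anywhere from roughly a sixth to two thirds of their signal. Dividing by the parent cannot cancel unequal losses, and surface labeling looks normal throughout.

**2. What should she do before discarding anything?**

She should rescreen the whole library with a less disruptive channel, starting with Kir2.2 at a dose verified to hyperpolarize the cells. Retesting only the winners would miss good variants that Kir2.1 had suppressed.

**3. How can she tell whether the replacement is suitable?**

She should patch the parent and a handful of variants with and without it, covering −120 to +80 mV. With fluorescence normalized at −120 mV, ΔF is F(−120) − F(+80), and the fraction lost is 1 − ΔF(with channel)/ΔF(alone). The replacement passes if that fraction is small, fitted midpoints stay close and the ranking is preserved.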